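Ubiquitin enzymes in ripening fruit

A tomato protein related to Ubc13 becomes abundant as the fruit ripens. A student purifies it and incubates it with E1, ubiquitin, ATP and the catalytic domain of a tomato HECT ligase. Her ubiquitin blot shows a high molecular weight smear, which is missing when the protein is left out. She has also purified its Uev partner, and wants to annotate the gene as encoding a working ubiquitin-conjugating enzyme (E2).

Leaving out a protein removes its binding surfaces along with its catalysis. A truncated HECT ligase can make a smear that depends on an E2 variant incapable of carrying ubiquitin. Evidence for this is limited, so each pairing needs two direct tests.

The first is charging. Incubate 2.5 µM E2 with 300 nM E1, 20 µM ubiquitin and 5 mM ATP in magnesium buffer for up to ten minutes at room temperature. Exclude ligase and Uev, which can deplete the thioester. On a nonreducing gel, look for a band about 8.5 kDa above the E2 that reduction removes.

The second is dependence on the catalytic cysteine. Replace it with alanine, confirm that the mutant folds but cannot be charged, and compare it with equal wild type in the ligase reaction. Charging plus a cysteine-dependent smear supports transfer. A smear with both proteins leaves the question open.

For Ubc13 relatives, run ligase reactions with and without Uev, whose effect varies. Search for monoubiquitination and free chains before concluding that the enzyme is inactive.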